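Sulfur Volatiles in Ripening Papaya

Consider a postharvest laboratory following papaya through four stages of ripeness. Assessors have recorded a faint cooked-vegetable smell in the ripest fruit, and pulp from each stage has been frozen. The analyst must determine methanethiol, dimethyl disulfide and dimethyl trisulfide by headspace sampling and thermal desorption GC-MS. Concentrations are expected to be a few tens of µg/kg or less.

Most analysts would first select a carbon-containing sorptive probe, since carbon retains small molecules. Coating chemistry, however, does not by itself predict thiol recovery. Steel-cored probes can fail to register methanethiol and may enlarge polysulfide peaks, possibly by oxidizing it.

A better arrangement combines the large surface of thin-film SPME with the capacity of one glass-jacketed PDMS stir bar. A second bar is unnecessary. Both devices are conditioned, then fixed above 3 g of pulp and internal standard in a closed 20 mL vial. Static extraction proceeds for 150 minutes at 40 °C, as cooler conditions reduce recovery and precision. The pair is desorbed in a single tube at 240 °C for five minutes, and the vapours are trapped on Tenax TA at −10 °C before splitless transfer to a wax column. Standards are prepared in pulp.

Supporting evidence is limited, and laboratories disagree. The analyst should therefore fortify papaya with methanethiol alone near 10 µg/kg, confirming detection without added disulfide or trisulfide. Results below 5 µg/kg require their own verification spikes.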